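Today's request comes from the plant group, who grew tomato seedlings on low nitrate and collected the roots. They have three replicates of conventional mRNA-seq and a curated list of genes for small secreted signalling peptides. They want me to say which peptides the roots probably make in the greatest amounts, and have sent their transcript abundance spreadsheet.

Before trusting that spreadsheet, I need to see where the reads sit. These coding regions are tiny, so a long 3′ untranslated stretch with heavy coverage could make a rare peptide look plentiful. I do not know how often that happens in tomato, but coverage plots will reveal it here.

I will total the aligned bases within each coding region, divide by its length, normalise across coding genes and rank the replicate means. Then I will inspect every front-runner, making sure the part encoding the mature peptide is covered.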